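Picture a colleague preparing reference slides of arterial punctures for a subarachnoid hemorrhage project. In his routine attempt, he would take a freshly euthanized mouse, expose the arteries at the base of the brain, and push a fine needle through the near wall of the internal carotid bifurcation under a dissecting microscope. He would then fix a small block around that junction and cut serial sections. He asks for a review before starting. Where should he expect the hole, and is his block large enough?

He should expect the hole at the bifurcation, and his block is large enough.

A reviewer would have reason to question that block if he were advancing a filament blindly from the neck. In mice, such a filament can pierce the proximal intracranial internal carotid artery before reaching the bifurcation, or leave through the proximal anterior cerebral artery. Resistance does not reveal which has happened. Someone who needs that tear, and has not seen the exit, should keep the whole intracranial artery with the start of both branches.

This colleague will watch the needle enter the wall in each animal. No instrument passes unseen along the vessel, so the location of the injury is known before he cuts any tissue. His routine can proceed as follows.

1. He should expose the junction gently, without stretching the artery, so that dissection does not add tears of its own.
2. He should make one puncture and sketch or photograph its position relative to the middle and anterior cerebral branches.
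3. He should remove the junction with enough margin to hold the specimen away from the hole.
4. He should fix and embed it in a recorded orientation, so that the sections cross the punctured wall.
5. He should collect consecutive sections through the junction, because a small hole can fall between widely spaced levels.
6. He should look for an interruption through the full thickness of the wall and confirm it in neighboring sections.

With no circulation, he should not expect the surrounding hemorrhage seen after puncture in a living mouse. If the first slides show no breach, he should check the orientation and the remaining levels of the same block.

There is no need to map exit sites or collect artery back to the carotid canal. He should go ahead with the small bifurcation block.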